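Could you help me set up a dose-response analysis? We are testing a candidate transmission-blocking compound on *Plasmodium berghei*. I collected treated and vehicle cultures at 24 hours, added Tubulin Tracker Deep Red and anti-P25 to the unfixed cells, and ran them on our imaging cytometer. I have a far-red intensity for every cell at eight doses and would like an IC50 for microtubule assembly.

Each intensity arises from two events: dye enters the cell, then binds microtubules. Zygotes admit this dye at 4 hours, but intact 24-hour ookinetes barely label, so your curve could be fitting background. Restain fresh samples first.

1. Disperse clumps and save an unpermeabilized aliquot.
2. Give the rest 250 µg/mL lysophosphatidylcholine for 2 minutes in enriched PBS (PBS with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA), then wash.
3. Stain both portions with 1:2000 tracker and Cy3 anti-P25 for 45 minutes at room temperature.
4. Gate on P25 and shape, ignoring tubulin signal.

Evidence is thin and labs report mixed results, so check in vehicle controls that permeabilization reveals peripheral staining missing from the saved aliquot.

Only some ookinetes will label. Report that fraction at each dose and compare patterns among labeled cells. Because brightness also depends on entry, it cannot alone give an assembly IC50. Confirm defects by fixed-cell immunofluorescence, and fit their frequency in those fixed samples against dose.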